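When a control has effects of its own, they end up in your estimate of the treatment. Worm biologists use L-glucose, which cannot be metabolised, to account for the osmotic effects of dietary sugar. Yet it can reproduce a glucose response that has nothing to do with osmosis, and subtracting it erases something real.

Pharmacologists pair the kinase inhibitor IPA-3 with a supposedly inactive relative, PIR3.5. In certain leukaemia lines the relative is the better killer, and nobody knows why. Call that background, and you overstate the inhibitor's side effects. The chemistry differs, but both controls are trusted because they lack one particular activity.

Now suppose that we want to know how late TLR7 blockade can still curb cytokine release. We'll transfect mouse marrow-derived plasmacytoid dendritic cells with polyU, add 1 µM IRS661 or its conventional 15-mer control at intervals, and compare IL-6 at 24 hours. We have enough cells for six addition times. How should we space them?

You would cluster them where inhibition fades. But inhibition here means distance from the 15-mer, which stands where L-glucose and PIR3.5 stood. At this concentration it can induce IL-6 and IFN-α unassisted and increase the IL-6 response to polyU, while leaving agonist-driven IFN-α almost unchanged. No analogy would tell you that direction. It means that a late gap might reflect stimulation by the control, and we would think blockade still worked after it had stopped.

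So spend the first culture on the reference. Use a 1 µM scramble of IRS661 with the same length, composition and phosphorothioate backbone. Compare it with vehicle in medium, transfection reagent alone and complexed polyU, on both cytokines, and repeat in independent cultures. If it neither stimulates nor inhibits, run widely spaced times with vehicle and scramble at each, and then concentrate your six where inhibition fades against both.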